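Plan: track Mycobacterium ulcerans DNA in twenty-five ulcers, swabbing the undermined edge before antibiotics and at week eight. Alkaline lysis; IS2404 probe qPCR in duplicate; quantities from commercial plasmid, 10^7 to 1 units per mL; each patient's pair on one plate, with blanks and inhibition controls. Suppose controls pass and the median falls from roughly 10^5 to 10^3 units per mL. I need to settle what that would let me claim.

Let's follow one bacillus from the undermined edge. Before treatment, it sits mostly outside cells, clumped in necrotic fat. We lift it on a swab, and it may survive or die while waiting for extraction. That hardly matters, because its waxy wall shelters the DNA until alkali opens it. Its roughly two hundred IS2404 copies then become templates.

Now we follow its neighbour through eight weeks of antibiotics. It stops growing and probably dies, but its DNA lingers until the debris is digested, shed or dressed away. If we swab it, it amplifies much as a living cell would. That would undermine a claim about killing, but we set out to track DNA, and that is still present when we measure it.

Does its DNA behave like our plasmid in the well? Perhaps not at first, since topology and tissue carryover differ, but after a few cycles both reactions mostly copy the same short amplicon. A constant offset cancels within each pair, whereas a slope difference does not. Our hundredfold fall is about 6.6 cycles, so if samples amplified at 90% efficiency against the plasmid's 100%, the true fall would be roughly seventyfold. With inhibition controls passing, no plausible mismatch erases it.

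We should also ask whether the bacillus still meets our swab at week eight. A healing edge offers less undermined tissue, and deeper organisms escape collection. Severalfold differences in recovery are plausible, but a consistent hundredfold loss through technique alone is unlikely if we are sampling comparable edges.

So we can claim that median swab-recoverable M. ulcerans DNA fell about a hundredfold over eight weeks of treatment and remained detectable. We should report the within-patient changes too, in plasmid-equivalent units. The result does not establish 99% killing or cure, and the remaining signal does not establish surviving bacteria or treatment failure.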